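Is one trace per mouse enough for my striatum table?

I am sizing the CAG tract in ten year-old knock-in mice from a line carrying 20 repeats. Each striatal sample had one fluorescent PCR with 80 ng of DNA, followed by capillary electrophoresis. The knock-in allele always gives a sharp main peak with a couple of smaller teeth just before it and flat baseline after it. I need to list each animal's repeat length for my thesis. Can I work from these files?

Call the tallest peak of the knock-in allele in each file and convert it to repeat number using a control of sequenced length run under the same conditions. That calibration matters most here, because repeat-containing fragments can migrate a little differently from the size standard.

Single traces become unreliable when a brain tract of over 100 units has spread into many lengths and someone wants to catalogue the bumps along the expanded portion. Each bump may rest on a handful of amplified molecules, and it can move or shrink in the next reaction. That job calls for separate PCRs from every mouse, with agreement reported peak by peak.

Your allele has 20 repeats and no expanded portion. It amplifies readily, and essentially every template has the same length, so a different draw of molecules would give the same main peak. The little teeth before it are normal polymerase stutter and should not get their own rows.

So yes, use your existing files. Confirm that the blank is clean and the peaks are unsaturated, then enter one length per animal.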